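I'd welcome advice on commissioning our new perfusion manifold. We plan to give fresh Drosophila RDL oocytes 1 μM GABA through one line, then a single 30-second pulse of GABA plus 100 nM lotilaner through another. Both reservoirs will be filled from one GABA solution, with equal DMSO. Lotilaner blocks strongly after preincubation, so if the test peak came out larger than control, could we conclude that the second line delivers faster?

Unequal GABA concentrations would be the usual suspect, but your shared solution removes that possibility. Look instead at where your expectation comes from: you are using a result obtained after a wait to predict the first few seconds. Systems can pass through an early state that has vanished, or reversed, by the usual reading. In embryonic tissue stripped of heparan sulphate, a bead of growth factor produces a stronger gradient than normal at first and a weaker one later, probably in part because the bead becomes depleted.

Preincubation block is your equivalent of that faded gradient, and trusting it could have you rebuilding a sound manifold. Under your conditions, lotilaner itself pushes the first peak to about 130% of control, and the current is still slightly high at 30 seconds. Only subsequent peaks fall, to about 70%. The evidence is limited and the size varies considerably, but a larger peak clearly cannot establish faster delivery.

Compare the lines with GABA alone. Then, to check drug delivery, take an unexposed cell, record five 30-second baseline pulses at one-minute intervals, and co-apply 100 nM fipronil, which inhibits from the first pulse. If you keep lotilaner, give at least two pulses and read them separately, expecting an enlarged response followed by a reduced one.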